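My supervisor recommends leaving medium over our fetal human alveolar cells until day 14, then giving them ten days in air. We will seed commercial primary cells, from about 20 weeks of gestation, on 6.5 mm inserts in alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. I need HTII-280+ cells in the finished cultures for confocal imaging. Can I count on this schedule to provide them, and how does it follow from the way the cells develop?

Yes, with these cells and this medium, that schedule builds the population and keeps it. Your final count depends on what accumulates and what then remains. Accumulation comes after confluence and is greater submerged than in air, so lifting at closure, near day 3, would probably give you less. Submerged cultures reach roughly a tenth HTII-280+ cells at days 7–14, with a peak around day 14 and a fall afterward, which sets the limit on waiting. Once lifted on day 14, they retain the population. Drain the apical chamber that day and image on day 24.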